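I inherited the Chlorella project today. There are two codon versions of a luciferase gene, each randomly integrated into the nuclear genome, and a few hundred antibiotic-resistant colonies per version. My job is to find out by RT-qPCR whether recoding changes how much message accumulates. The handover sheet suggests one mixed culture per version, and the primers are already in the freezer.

Nobody has checked how many of these colonies express. In Chlamydomonas it is often a minority, though it spans under 5% to about 80%, and silent clones can hide mRNA differences even while luciferase differences show. That evidence is slim, varies between labs, and may not transfer to Chlorella, so I'll check here.

I'll assay about 160 random colonies per version. If few glow, I'll retest each version's brightest five and extract their RNA, confirming that message clears background and tracks activity. I'll label the ratio as top expressers only and give the expressing fractions separately.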